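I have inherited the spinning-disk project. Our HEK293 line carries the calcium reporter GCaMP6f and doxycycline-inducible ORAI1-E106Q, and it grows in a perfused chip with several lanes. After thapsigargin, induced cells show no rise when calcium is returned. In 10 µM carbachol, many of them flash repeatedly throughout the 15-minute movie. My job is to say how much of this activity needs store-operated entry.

Can I treat the induced lane as zero entry? Not yet. A pore mutant can flatten the add-back while apparently passing enough calcium to reload stores between spikes. That trickle is inferred, but GCaMP has a detection floor just as Fura-2 does. E106Q largely stops spiking in HSG cells, yet may only slow it in HEK293.

So the carbachol movie needs its own zero. I'll run three lanes in 2 mM Ca2+: uninduced, induced, and uninduced with 5 µM Gd3+, at a dose that makes most controls oscillate. Then I'll perfuse 5 µM Gd3+ over induced cells that are still flashing. If they stop, leftover entry was probably driving them. If they and the zero lane both carry on, I can start considering independence.

I'll score oscillators, plateaus and cells with at most one spike per lane, plus frequency among oscillators, because reduced entry can turn plateaus into oscillations. Where spiking fades, I'll repeat in 1 mM Gd3+, which also blocks extrusion. Recovery would show that release and reuptake still work.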